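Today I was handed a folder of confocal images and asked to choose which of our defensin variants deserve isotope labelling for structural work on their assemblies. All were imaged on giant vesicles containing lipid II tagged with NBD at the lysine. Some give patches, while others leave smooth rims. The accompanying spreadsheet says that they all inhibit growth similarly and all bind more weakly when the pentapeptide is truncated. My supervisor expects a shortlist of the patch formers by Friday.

Weaker binding after truncation suggests that these variants engage the stem, exactly where our dye sits. Smooth rims could therefore be false negatives, and my shortlist might merely select for tolerance of NBD. Precedent is limited, so I need to test this before dropping anything.

I will request repeat imaging with about 0.4 mol% lipid II carrying NBD at the tail's distal end. I will then choose variants whose assembly is confirmed by atomic force microscopy with 1 mol% native lipid II, against bilayers lacking it. Friday's list can only be provisional.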